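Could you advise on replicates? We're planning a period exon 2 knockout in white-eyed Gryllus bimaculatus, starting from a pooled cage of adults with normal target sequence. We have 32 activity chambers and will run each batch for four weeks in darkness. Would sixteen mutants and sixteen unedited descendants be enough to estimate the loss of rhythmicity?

That depends on the unedited stock being normal, and inherited oddities create a bias that replication can't remove. In fission yeast, an unnoticed antidote gene in a laboratory stock can make a spore-killing gene look feeble, however many spores are counted. Your cage could similarly dilute the contrast by supplying controls with broken clocks.

This strain can carry a large period deletion covering exon 2. Homozygotes behave like knockouts, and carriers give normal sequence from their remaining copy. If just 4% were homozygous, random mating would imply 32% carriers.

Before fixing numbers, count repeated exon 2 failures in good DNA as possible deletions. Since pooled females store sperm, start from virgin founders and test each by digital PCR against a single-copy autosomal gene, keeping ratios near 1 and excluding those near 0.5. Breed single pairs, recheck their offspring, and base your sample size on those animals' rhythms.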